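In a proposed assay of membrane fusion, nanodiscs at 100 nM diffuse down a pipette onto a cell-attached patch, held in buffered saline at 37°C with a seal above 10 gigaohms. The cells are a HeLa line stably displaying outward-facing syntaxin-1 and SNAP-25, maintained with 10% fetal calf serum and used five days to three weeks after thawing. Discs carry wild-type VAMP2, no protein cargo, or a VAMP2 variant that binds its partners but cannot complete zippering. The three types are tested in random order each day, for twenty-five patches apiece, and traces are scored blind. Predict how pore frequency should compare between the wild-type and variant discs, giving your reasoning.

The telling detail is that the variant binds its partners but cannot finish zippering. It can dock a disc, but zippering through the membrane-proximal end supplies the energy that merges the bilayers and opens a pore. One might wonder whether unnoticed mycoplasma in the culture could alter the cell surface and hence fusion. However, nothing here suggests infection, and all three disc types meet the same cells in random order each day. Any such change could shift overall rates, but would not plausibly make up for defective zippering. Wild-type discs should therefore open pores considerably more often, with the variant at or near the low background of discs carrying no protein cargo.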